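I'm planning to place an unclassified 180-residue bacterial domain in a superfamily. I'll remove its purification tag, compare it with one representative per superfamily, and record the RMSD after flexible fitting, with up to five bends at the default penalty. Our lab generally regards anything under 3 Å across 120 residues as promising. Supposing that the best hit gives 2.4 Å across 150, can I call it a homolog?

Your search lets every candidate adjust its shape before being marked, and then picks the best mark. The more ways there are to accommodate a mismatch, the less a close fit tells you, because wrong answers are accommodated too.

Five bends give the aligner six pieces to position. Unrelated domains often have similar helices and strand pairs, so those pieces can each fit nicely even when the intact structures are arranged differently. Charging for bends doesn't remove the effect. Your 2.4 Å could thus come from either a distant relative or a decoy, and accepting it risks giving the domain the wrong superfamily and the wrong presumed function.

Keep the residue pairings, which are what the flexibility is good for, and score them rigidly. Do this for all the hits, since their order may change. If possible, export the matches before any final extension under a rigid distance cutoff. Take their Cα positions from the original files, subtract each domain's matched-atom centroid, and fit one rotation. Switch off outlier rejection, because the badly fitting pairs are part of your evidence.

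Next calculate s = RMSD − mN, where N is the number of matches, with m and the threshold trained on known homologs and hard decoys. Inspect any hit that seems to fail through one large hinge motion, and remember that passing may not distinguish ancestry from a shared fold. Propose a superfamily on the basis of that rigid score.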